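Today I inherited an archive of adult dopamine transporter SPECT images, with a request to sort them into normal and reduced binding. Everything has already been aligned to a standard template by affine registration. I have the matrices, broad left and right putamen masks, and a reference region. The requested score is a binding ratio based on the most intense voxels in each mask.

My main decision is how many voxels to average. Using one number for everybody is tempting, but striatal size only follows about the 0.4 power of intracranial volume. Once all heads are stretched to match, the originally small ones contain the biggest striata. A constant count would flatter their binding and penalize large heads.

So I will give each scan its own count: **N = round((10,000 mm³ / voxel volume) × DET^0.6)**. Here DET is the absolute determinant of the affine's linear part, running from native to template coordinates in millimeters. If small heads show the low values, I have it backward.

Each side's score becomes (mean of the N hottest voxels / reference uptake) − 1, provided the mask is comfortably bigger than N. I will compare the worse side with newly calculated normal limits.

I anticipate only a modest gain in classification, and validation across scanners is limited. Plotting normal scores against DET both ways will show whether the upward slope shrinks in this archive.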